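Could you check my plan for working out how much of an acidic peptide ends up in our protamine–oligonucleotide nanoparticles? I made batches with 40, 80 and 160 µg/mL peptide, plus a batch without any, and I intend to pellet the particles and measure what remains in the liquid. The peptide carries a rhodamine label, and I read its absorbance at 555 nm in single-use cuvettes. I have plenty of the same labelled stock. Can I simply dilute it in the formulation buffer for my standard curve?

Yes, calibrate with the labelled peptide in buffer and calculate loading by difference.

Plain standards can mislead when an acidic peptide is measured by reversed-phase HPLC. Some peptide may stay in the instrument and emerge with the next injection, particularly when little protamine is present, so standards and supernatants behave differently. That is the reason for adding equal protamine to both in such assays. You read each solution in a fresh cuvette, with no shared injector or column to hold peptide over, so you have no need for that addition.

1. Pellet the particles. Two spins of two hours at about 21,000 g and 4 °C are a reasonable start, with the liquid moved to a clean tube between them.
2. Make sure the supernatants are clear, because remaining particles scatter light and carry bound label.
3. Prepare at least four standards in formulation buffer, each independently in duplicate, covering the concentrations you expect. Protect them from light.
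4. Zero the instrument on buffer, read the standards at 555 nm, and fit absorbance against concentration over the linear range.
5. Read the supernatants, using the one from your peptide-free batch to correct for background. Dilute any that exceed the linear range and multiply the result by the dilution factor.
6. As with any absorbance assay, add a known amount of peptide to one supernatant and confirm that the reading rises by the expected amount.
7. Calculate loading (%) as 100 × (1 − supernatant concentration / total applied concentration), using the applied concentration in the final formulation volume.

Give most of your attention to the separation. Any pellet drawn up with the supernatant will be counted as free peptide and make the loading look too low.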